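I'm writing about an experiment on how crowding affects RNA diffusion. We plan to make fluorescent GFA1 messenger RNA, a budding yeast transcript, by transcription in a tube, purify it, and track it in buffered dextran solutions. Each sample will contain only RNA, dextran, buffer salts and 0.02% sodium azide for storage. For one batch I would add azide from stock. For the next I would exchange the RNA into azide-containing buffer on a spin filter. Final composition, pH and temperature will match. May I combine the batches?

Yes, you can treat them as ordinary replicates. Azide delivery becomes a concern when living cells are being deprived of energy. In glucose-grown budding yeast, adding 0.02% directly to the culture slows the GFA1 particle about twice as much as supplying it in fresh glucose medium after a sugar-free wash. Experiments of that kind need one exactly reported procedure and a matching no-azide control.

Your samples share the transcript and the dose, but they contain no cells. There is no ATP production to inhibit and no cell interior to acidify or shrink. Azide is serving as a preservative, and both preparation routes end in the same solution. Whatever explains the difference in living yeast therefore has nothing to act on here.

Track the molecules at each dextran concentration and plot mean squared displacement against time lag. For ordinary diffusion followed in two dimensions, the slope is four times the diffusion coefficient. Divide each coefficient by the value in dextran-free buffer to express the effect of crowding, and combine the two batches as planned.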